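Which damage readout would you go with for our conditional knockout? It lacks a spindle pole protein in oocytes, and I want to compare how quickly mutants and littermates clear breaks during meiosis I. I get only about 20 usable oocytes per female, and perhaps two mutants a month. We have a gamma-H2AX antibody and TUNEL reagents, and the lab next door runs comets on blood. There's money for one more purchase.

I'd use TUNEL on chromosome spreads, because it labels DNA ends directly and gives a value from nearly every oocyte. Co-stain for gamma-H2AX, but keep it secondary, since it can outlast breaks and your knockout might alter signalling. Optimise comets next door on wild types, saving mutants for confirmation.

Work out an etoposide pulse and recovery time on wild types, starting around 50 µg/ml for 30 minutes and two hours. Then split each female's oocytes among undamaged, immediately after damage and recovered, with a littermate alongside at the same stage. Compare the fraction cleared per female, aiming for five or six per genotype.

Damaged bivalents recovering without microtubules can become disorganised and label weakly, mimicking repair. Your knockout may not do this, but check the recovered spreads, and switch to comets if mutants have fewer cruciform bivalents.

Spend the money on an anti-centromere antibody, which helps you confirm that spreads are complete.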